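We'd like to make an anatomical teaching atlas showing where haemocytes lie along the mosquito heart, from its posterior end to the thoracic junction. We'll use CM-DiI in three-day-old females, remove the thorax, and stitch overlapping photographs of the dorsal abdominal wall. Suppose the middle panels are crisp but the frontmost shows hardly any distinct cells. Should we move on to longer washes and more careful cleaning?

The panel you imagine failing is the one that borders the tissue you tear away. When a picture depends on only one kind of cell holding the dye, injury to its neighbours can spoil it by letting them stain as well. Further cleaning then means further injury.

Removing the thorax leaves broken flight muscle at the front of your mount. Its fluorescence would blot out nearby cells, and your atlas would teach students that there is a gap where haemocytes actually live. Picking at the fibres disrupts more of them, and you can't count on washing to help.

Because it is damaged flight muscle that takes up CM-DiI and hides the cells, photograph the junction and first segment before damaging anything. Let the injected mosquito incubate alive for 20 minutes at 27°C, then immobilise it with cold. Position it dorsal side up, draw the wings aside and put no weight on the thorax. Image and count through the cuticle, noting landmarks for alignment. Afterwards you can dissect for the mid-abdominal panels, but use the intact images for the front.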